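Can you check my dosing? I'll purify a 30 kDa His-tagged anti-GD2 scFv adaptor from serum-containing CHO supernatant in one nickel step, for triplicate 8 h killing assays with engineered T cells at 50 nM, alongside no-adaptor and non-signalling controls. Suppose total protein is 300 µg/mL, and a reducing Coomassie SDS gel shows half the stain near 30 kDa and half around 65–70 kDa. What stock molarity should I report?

Your number depends on what the upper band is. If all 300 µg/mL were a 30 kDa adaptor, you would have 10 µM, but only half the stain runs at that size.

I did consider whether the upper band could be an scFv dimer, since these fragments can self-associate and multivalent material could change binding and killing. However, domain-swapped dimers normally come apart when heated in SDS, and disulfide-linked ones come apart on reduction. For half your protein to remain dimeric would be unusual, and you would expect it nearer 60 kDa. Bovine serum albumin, at about 66 kDa, fits much better: it is abundant in serum-containing medium and commonly carries through a single nickel step. An anti-His blot would confirm that cheaply. This gel cannot tell you whether the adaptor is monomeric in solution, so you would need size exclusion to make that particular claim, but it gives no positive evidence of aggregation.

The other uncertainty is that stain share only approximates mass share. Albumin binds Coomassie well, so the adaptor could be somewhat underestimated, and your total protein assay has its own bias. Roughly, I would allow a few tens of percent, which limits your precision but doesn't justify counting the upper band. The albumin itself would contribute only about 1.5 µg/mL to the assay, which is negligible in serum-containing medium.

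I would report approximately 5 µM adaptor, calculated from 150 µg/mL divided by 30,000 g/mol, and describe it as monomer equivalents estimated from 300 µg/mL total protein at about 50% purity by densitometry. For 50 nM, dilute 1:100, for example 2 µL in a final 200 µL well. Using 10 µM as the stock value would deliver only about 25 nM. With that purity correction, your planned assay and controls can go ahead.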